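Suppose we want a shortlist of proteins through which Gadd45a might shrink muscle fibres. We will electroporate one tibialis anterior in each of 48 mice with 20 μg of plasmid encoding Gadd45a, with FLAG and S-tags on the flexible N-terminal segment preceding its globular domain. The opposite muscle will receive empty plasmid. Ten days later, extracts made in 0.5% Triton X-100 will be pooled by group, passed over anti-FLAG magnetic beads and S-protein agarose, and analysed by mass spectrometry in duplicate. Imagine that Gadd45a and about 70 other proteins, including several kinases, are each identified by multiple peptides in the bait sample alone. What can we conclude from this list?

The list is useful only if the tagged bait behaves like Gadd45a. Tags could disturb folding or cover a binding surface, but FLAG and S-tags are short and sit here on a flexible segment outside the globular domain. Loss of an individual contact is possible, while wholesale inactivation is unlikely. Measuring fibre size with the tagged construct would confirm activity during follow-up.

Nonspecific recovery is another consideration, since Gadd45a expression changes the muscle's protein content and the empty-plasmid control cannot match that exactly. However, the opposite leg controls for electroporation injury and resin binding, and two different affinity steps remove most background. A few abundant or induced proteins may remain, but they are unlikely to explain most of 70 proteins seen by multiple peptides only with the bait.

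The result is therefore a reasonable shortlist of proteins that associate, directly or through complexes, with overexpressed Gadd45a in Triton-soluble muscle extracts. It does not yet show which ones mediate atrophy. The kinases are sensible first candidates, to be confirmed by reciprocal co-immunoprecipitation and then tested by asking whether their knockdown prevents Gadd45a from shrinking fibres.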